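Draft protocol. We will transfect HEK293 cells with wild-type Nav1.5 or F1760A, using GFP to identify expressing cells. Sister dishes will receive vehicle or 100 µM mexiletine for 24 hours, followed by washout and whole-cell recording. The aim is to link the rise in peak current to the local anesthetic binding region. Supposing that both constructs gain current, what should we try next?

Comments. Your mutant was picked for its importance in immediate inhibition, but you are asking it about a slow gain in function. When a protein changes shape between two actions of a drug, the side chains that hold the drug can change too, so a mutation may disable only one action.

Mexiletine probably reaches trafficking channels in a pose that makes little use of F1760, although residual binding to the mutant is another explanation. Either way, a gain in both constructs is expected, and moving on to other regions would be premature.

The chronic enhancement persists in F1760A and is lost in Y1767A, so stay within the region and change the residue.

1. Make Y1767A before any further mutants, and run wild type beside it.
2. Divide each transfection between vehicle and drug, keeping the dose, duration and washout.
3. Record in about 15 mM sodium from −140 mV, after confirming full availability.
4. Compare treated-to-vehicle ratios through the construct-by-treatment interaction. A ratio near one for Y1767A alone would support a binding requirement, though altered folding or gating would remain possible.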